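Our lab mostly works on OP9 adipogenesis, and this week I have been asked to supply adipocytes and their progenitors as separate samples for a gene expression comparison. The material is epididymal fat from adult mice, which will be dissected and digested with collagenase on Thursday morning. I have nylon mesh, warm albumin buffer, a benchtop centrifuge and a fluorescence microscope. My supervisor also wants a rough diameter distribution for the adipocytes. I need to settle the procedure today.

My instinct is to take adipocytes from the top of the tube and progenitors from the bottom. When does that go wrong? It can fail with adipocytes differentiated in culture. After six days of induction, our OP9 cells may form no floating layer, leaving even the large adipocytes in the pellet. Some other cultures do yield floating cells, and nobody knows why they differ, so with cultured material I would examine both fractions before assigning either a label.

Thursday's cells, though, come straight from adult fat pads. A mature white adipocyte is almost entirely one droplet. Its density is approximately 0.91f + 1.06(1 − f) g/mL, where f is the lipid volume fraction, and floating in buffer takes an f above about 0.4. At 0.9, I get about 0.93 g/mL. Ordinary flotation is right for this job, and I have no reason to arrange size sorting.

1. I will mince the pads and digest them at 37 °C with gentle shaking, stopping once the tissue has dispersed.
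2. I will pass the digest through coarse mesh, about 250 µm, to remove undigested pieces.
3. I will let the adipocytes rise, draw off any clear oil, and transfer the creamy layer with a wide-bore tip.
4. I will wash that layer three times in warm buffer, letting it rise each time.
5. I will spin the remaining digest at about 500 × g for five minutes. That pellet is the stromal vascular fraction, which holds the progenitors along with blood and endothelial cells, and I will label it accordingly.
6. I will photograph a well-mixed drop of adipocytes for diameters, then lyse both samples promptly for RNA.

Most of my care should go into gentle handling, because cells this large break easily.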